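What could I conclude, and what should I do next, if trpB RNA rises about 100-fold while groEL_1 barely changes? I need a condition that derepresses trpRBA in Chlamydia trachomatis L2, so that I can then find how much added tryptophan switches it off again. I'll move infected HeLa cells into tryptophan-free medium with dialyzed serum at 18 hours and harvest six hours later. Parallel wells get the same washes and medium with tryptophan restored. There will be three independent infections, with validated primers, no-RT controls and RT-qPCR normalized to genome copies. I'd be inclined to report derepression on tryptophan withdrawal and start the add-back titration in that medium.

A 100-fold rise in trpB RNA per genome could in principle come from something other than tryptophan withdrawal. Washing, fresh medium and dialyzed serum all disturb the cells, and a change in iron availability can affect this operon. However, the comparison wells receive the same handling and medium, so these influences are shared, and tryptophan is the only difference imposed.

Normalization is another possible source. Starved chlamydiae slow their DNA replication while continuing to transcribe, which can raise many transcripts per genome. Six hours allows only about two or three doublings, though, so the difference in genome number could not approach 100-fold, and a denominator effect or general rise in transcription should lift groEL_1 too. Even if groEL_1 responds somewhat to stress, it would have to fall enormously to conceal such an effect. Contaminating DNA is covered by the no-RT controls, off-target amplification by primer validation, and a single aberrant culture by the three independent infections.

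Transcript abundance does not separate release of TrpR from relief of attenuation or a contribution from RNA stability. That limits how precisely the mechanism can be described, but the purpose is to obtain a tryptophan-dependent on state, and the titration does not require apportioning the response among those mechanisms.

A flat result would have been harder to read. Host stores and protein turnover might sustain tryptophan for six hours, or severe starvation might compromise transcription altogether. A large induction alongside steady groEL_1 excludes both as obstacles here: depletion was sufficient to be sensed, and the bacteria remained able to respond. The low signal in the restored wells also shows that this medium supports repression when tryptophan is present, so both ends of the range are available. Whether an already induced operon shuts off, and at what concentration, is what the add-back will measure.

If the pattern holds across the three infections, report that tryptophan withdrawal derepresses the operon, as measured by trpB RNA, and start the add-back titration in that medium as planned.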